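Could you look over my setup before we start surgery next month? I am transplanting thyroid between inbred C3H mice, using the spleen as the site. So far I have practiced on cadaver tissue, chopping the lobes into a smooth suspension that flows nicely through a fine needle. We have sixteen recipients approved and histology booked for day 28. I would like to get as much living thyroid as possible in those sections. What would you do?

The change that matters most is to stop chopping so finely. Fragments around 0.2 mm tend to vanish within a month, whereas those of 0.5–0.7 mm keep their follicles. Small pieces seem safer for oxygen supply, but splenic grafts are perfused in about two days, and the extra cuts probably wreck follicles and their capillaries.

1. A week ahead, move the spleen under the skin with its vessels intact to make injection easier.
2. Divide each lobe into about three pieces and trim them to 0.7 mm. Going larger risks bleeding.
3. Load 1.5 mg, roughly four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid.
4. Inject with a 20G needle. The pieces will deform to pass its 0.6 mm bore, so leave them whole.
5. If your first animals bleed, drop to 0.5 mm and 23G.

The evidence on size is thin, and laboratories disagree, so try a few recipients first. On day 28, count follicles every 50–75 µm through the spleen, checking colloid, epithelium and necrosis.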